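Three letters of DNA are routinely used to decide whether a certain staphylococcus belongs with people or livestock. They mark the livestock lineage common in Europe and North America. China has another animal lineage, which lacks them and gets labelled human. A test built around one variety can overlook the rest. Now carry that thought into histology.

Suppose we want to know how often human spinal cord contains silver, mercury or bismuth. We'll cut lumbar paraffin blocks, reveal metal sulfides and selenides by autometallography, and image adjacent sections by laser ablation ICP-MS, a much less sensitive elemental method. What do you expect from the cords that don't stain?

Again we're letting one variety speak for a whole family, so its relatives will go uncounted. Reactive inorganic deposits are our European lineage. Metal in other compounds is our Chinese one, and we'd wrongly call those cords metal-free. Ablation, though, counts atoms regardless of their partners.

So you should suspect that some will map positive. In the brain's locus ceruleus, on slender evidence, more than half do, mostly for silver, and chemical form is probably why. Don't borrow that rate for cord. Find it by applying both methods to every case, letting neither select for the other. And when both are positive, the map merely lists suspects. Strip silver from a neighbouring section with potassium cyanide, restain, and see whether the grains vanish before you call them silver.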